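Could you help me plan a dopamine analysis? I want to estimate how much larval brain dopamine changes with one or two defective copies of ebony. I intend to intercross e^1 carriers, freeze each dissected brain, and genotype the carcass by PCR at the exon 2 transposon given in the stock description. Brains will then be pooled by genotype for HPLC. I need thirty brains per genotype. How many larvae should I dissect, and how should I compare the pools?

Settle the allele first, because pooling makes genotyping errors irreversible. The e^1 chromosome can produce a normal-sized amplicon at its annotated insertion site. Your mutant brains would then enter the wrong pools, even with a transposon primer added. Findings differ among laboratories, so test dark homozygotes from your stock and reject the assay if that band appears.

1. Since you need loss of function, obtain e^11 and outcross it to your control background for about six generations.
2. Find its roughly 500 bp deletion by comparing overlapping amplicons with wild type and sequencing the shorter product.
3. Flank both breakpoints. Expect 1,100 bp and about 600 bp, for example, and require both bands from known heterozygous carcasses.
4. If you verify the stock, use a western blot. Ebony protein should be undetectable, whereas elevated mRNA could mislead you.
5. Dissect about 160 larvae, which gives roughly forty of each homozygote, and check for a 1:2:1 ratio before pooling.
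6. Make several independent pools per genotype and compare dopamine per brain, treating pools as replicates.

Alleles can differ biologically, so confirm any key effect by RNAi.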